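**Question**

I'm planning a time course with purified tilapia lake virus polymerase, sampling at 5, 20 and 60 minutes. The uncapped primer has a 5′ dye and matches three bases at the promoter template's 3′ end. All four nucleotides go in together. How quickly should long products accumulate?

**Best answer**

You have several molecules approaching a site that takes one occupant, and the weaker candidate can then go unseen. Peptide searches suffer likewise: each spectrum gets one assignment, so a higher-scoring false sequence erases the true identification.

This polymerase holds template base 2 in the +1 nucleotide site and sequesters base 3. Your primer fits poorly, and CTP, pairing with base 2, probably wins. Expect no detectable extension, which you might misread as slow catalysis.

Primers pairing past +1 can work weakly with ATP and UTP but fail with CTP, even though no unprimed RNA is detectable. Disregard duplex stability and use two matches, ending opposite base 2. Check that adding CTP, then GTP, lengthens the product before you time anything.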